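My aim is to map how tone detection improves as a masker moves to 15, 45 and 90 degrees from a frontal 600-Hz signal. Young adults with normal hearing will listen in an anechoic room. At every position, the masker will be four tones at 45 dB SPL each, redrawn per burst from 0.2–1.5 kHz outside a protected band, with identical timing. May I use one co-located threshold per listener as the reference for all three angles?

Yes, you may. Separate baselines become necessary when the masker's frequency range changes, since narrowing a sparse random-tone masker from six octaves to three around the signal can raise thresholds by about 20 dB. Your range, tone count, level and timing are the same throughout, and only the position varies. The co-located condition is therefore the right reference for every angle.

Interleave the four positions, then subtract each separated threshold from that listener's co-located threshold to obtain the release. Go ahead with the single baseline.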